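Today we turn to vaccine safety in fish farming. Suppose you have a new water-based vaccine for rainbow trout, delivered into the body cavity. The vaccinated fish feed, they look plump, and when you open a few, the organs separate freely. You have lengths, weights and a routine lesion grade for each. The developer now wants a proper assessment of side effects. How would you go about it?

Begin by asking what that routine grade measures. The Speilberg scale, running from 0 to 6, was built for salmon and chiefly describes adhesions. Pigment appears only in its top two grades. Trout, however, can form pigment without adhesions, even after plain bacterin. So keep Speilberg, but also grade pigmentation and adhesions independently: zero for none, one for single, two for moderate, three for extensive. That is the change that matters most.

Now build the experiment. You need uninjected and buffer-injected controls, since injection itself can leave pigment. If you are testing an adjuvant, include antigen alone and an oil-adjuvanted benchmark. Sample early and late, say three and ten weeks at fifteen degrees, because reactions to aqueous vaccines may subside while those to oil grow.

At the bench, record distension first. Cut along the belly, sparing the injection site, and write down fluid and vaccine residue as different findings. Then score, looking hard at the fat beneath that site.

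However healthy the fish looks, fix the site with its fat, plus anterior kidney, spleen, liver and heart. Hematoxylin and eosin reveals inflammation and necrosis. Martius scarlet blue turns fibrin red, and fibrin inside vessels suggests thrombosis. Unvaccinated fish also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so compare timing, location and frequency with concurrent controls.

Within each time point, test each score across groups with Kruskal–Wallis followed by Dunn's test, and give the number affected over the number examined. Calculate condition factor as 100 times weight in grams divided by the cube of fork length in centimetres. Check it against necropsy, because your plump fish may be holding fluid.

Finally, the evidence here is slim, so score blind and establish your own frequencies. Vaccine-induced thrombosis is unproven, the welfare cost of small spots is unknown, and other species may behave differently.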